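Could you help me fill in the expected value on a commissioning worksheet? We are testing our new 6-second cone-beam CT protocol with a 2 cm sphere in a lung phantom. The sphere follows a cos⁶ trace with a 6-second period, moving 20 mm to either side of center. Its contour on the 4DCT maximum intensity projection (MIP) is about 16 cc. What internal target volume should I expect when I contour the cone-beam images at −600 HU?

Enter about 5 cc, roughly a third of your MIP, and note that this contour will not represent the full motion envelope.

The static volume is V = πd³/6, or 4.2 cc. With amplitude A = 2 cm, the swept volume is V + πd²A/2, or 16.8 cc, so your MIP is reasonable. However, covering one breath does not make the whole path visible. A cos⁶ target lingers at exhale and crosses the other positions in so few projection angles that they reconstruct as faint smears.

The resulting loss is abrupt. For this sphere, expect agreement with the MIP up to 10 mm amplitude, but only about 1.2V from 15 mm onward. Your setting is well inside the second range.

After thresholding, remove artifacts in a fixed lung window and register to the 4DCT on the stationary phantom body. Look for a dense, convincing contour at the exhale end. Then take a 60-second scan, which should come within about 1 cc of the MIP. Keep the MIP as your reference envelope.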